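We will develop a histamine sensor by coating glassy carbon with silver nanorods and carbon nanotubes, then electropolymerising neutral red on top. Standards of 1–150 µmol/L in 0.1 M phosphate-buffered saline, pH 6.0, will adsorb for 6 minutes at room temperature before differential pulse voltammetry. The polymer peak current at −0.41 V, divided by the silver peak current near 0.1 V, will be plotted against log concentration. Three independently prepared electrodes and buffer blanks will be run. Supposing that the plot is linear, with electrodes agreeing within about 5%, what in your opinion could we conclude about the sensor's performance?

The result would indicate a log-linear response to histamine from 1 to 150 µmol/L, with good reproducibility between electrodes.

One might ask whether histamine, which can coordinate silver, also shifts the reference peak. If it does, that effect occurs in every standard and is already built into the calibration. It would undermine the measurement only by making the ratio flat, ambiguous or erratic, and a linear plot reproduced on three electrodes excludes that. It would affect the explanation of the signal, while leaving the calibration usable.

The straightforward conclusion holds: the sensor quantifies histamine in this buffer across the tested range, with about 5% agreement in response between independently prepared electrodes.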